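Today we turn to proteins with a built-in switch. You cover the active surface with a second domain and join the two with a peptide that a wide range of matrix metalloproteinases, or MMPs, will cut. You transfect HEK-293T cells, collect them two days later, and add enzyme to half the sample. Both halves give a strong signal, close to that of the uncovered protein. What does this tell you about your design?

Very little so far, because the cells bring their own scissors. HEK-293T expresses MMP-2 and MMP-11, plus MMP-15, -16 and -17 anchored in the membrane. That can be enough to switch on nearly everything you make.

To find out, swap in an equally long linker for 3C protease, which these cells don't have. If that version is also active untreated, fix your mask. If it is quiet, suspect the cells.

Now, someone will suggest an inhibitor. Marimastat does help, but expect leftover activity. The route to complete masking is to knock out all five genes. Sequence each locus, confirm that the clone still produces uncovered protein normally, and use knockout cells in any cell-based readout as well.

Then normalize to expression, subtract mock from everything, and divide the undigested signal by the uncovered signal. That is your leak. It should equal the 3C version's, and adding MMP should bring activity back. Do run that check, because the evidence here is slim and not every lab sees the same thing.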